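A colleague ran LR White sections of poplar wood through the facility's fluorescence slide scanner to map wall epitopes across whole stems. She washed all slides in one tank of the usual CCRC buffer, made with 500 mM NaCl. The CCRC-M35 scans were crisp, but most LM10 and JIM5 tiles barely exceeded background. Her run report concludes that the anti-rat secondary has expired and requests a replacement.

That verdict may discard a good reagent and leave the next scans equally dim. The rat primaries share another possible weakness: LM and JIM antibodies can bind poorly in 500 mM NaCl. She should label adjacent sections using 100 mM NaCl for all washes and the secondary diluent, alongside a 500 mM set, with scanner settings fixed and positive and no-primary controls in each. The effect rests on limited bench experience, so this comparison decides it. Recovered specific signal calls for relabeling at 100 mM. Positive tissue that stays dim both ways justifies checking the antibodies.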